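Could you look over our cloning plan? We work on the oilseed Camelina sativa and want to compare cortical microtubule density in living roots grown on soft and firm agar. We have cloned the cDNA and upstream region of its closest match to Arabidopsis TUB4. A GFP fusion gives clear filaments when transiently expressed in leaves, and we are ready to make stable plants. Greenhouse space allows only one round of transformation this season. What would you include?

A fluorescent tubulin reveals microtubules only where it is incorporated, and incorporation can differ between organs. In Arabidopsis, wild-type GFP-TUB4 labels shoots while remaining cytosolic in roots, so your leaf images cannot settle the matter. Additional transformants are unlikely to overcome that failure, and 35S expression impairs growth and survival. The effective remedy there is replacing Thr166 with alanine. Its benefit in Camelina needs testing, so transform with both versions now.

1. Align your protein with Arabidopsis TUB4 and confirm the threonine corresponding to position 166. Number from tubulin's initiator methionine, ignoring GFP.
2. Change that residue to alanine. This is the most important step, and other phosphosite changes cannot replace it. In Arabidopsis, T166D acts like wild type, while S314D and T366D shift the fusion into the cytoplasm.
3. Attach GFP to the N-terminus of each full-length cDNA. The Arabidopsis design needs no introns or special linker.
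4. Use the gene's own promoter. About 1.5 kb upstream of the start codon suffices in Arabidopsis and is a reasonable starting point.
5. Raise about ten independent lines per construct. Image your target root cells under matched settings, seeking distinct filaments with little cytosolic glow.
6. Draw a line across each cell and divide the number of filaments crossing it by its length.
7. Confirm that GFP peaks coincide with anti-tubulin staining. Stained filaments in a cell with diffuse GFP mean that microtubules are present but the fusion incorporates poorly.
8. Compare root elongation, skewing and cell-file twisting with untransformed Camelina on both agars. Some markers cause helical growth, and even in Arabidopsis the evidence that this one allows normal growth is qualitative.

Use lines that pass these checks for your density comparison. If you later study dynamics, validate against an independent marker first. You would also need another reporter for work on NEK6 or tubulin phosphorylation, because the substitution removes a candidate regulatory site.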